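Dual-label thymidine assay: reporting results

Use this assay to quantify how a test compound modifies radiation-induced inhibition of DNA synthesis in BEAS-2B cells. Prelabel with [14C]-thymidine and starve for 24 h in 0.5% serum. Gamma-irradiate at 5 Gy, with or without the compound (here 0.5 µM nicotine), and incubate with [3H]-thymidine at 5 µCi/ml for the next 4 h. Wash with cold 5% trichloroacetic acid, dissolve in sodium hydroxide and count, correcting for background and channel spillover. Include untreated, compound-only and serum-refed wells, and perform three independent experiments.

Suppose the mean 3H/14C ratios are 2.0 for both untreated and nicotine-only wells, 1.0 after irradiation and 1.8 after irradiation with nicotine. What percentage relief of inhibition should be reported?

I picture myself as one of these cells, with my DNA already carrying 14C. I spend a day in low serum, which slows me, although my SV40 large T antigen makes complete quiescence unlikely. If I am in S phase when 5 Gy arrives, I suffer a couple of hundred double-strand breaks, as a rough estimate. Within minutes ATM signalling begins, and within the hour I am firing fewer replication origins. I repair much of the damage over the next few hours while taking up tritiated thymidine more slowly, until cold acid ends the experiment.

Could I be dying instead of pausing? To explain a halved ratio, about half of the replicating cells would have to stop synthesis through death within four hours while remaining attached. As an epithelial cell with blunted p53 function, I am much more likely to die days later, after attempting mitosis, if I die at all. If I did detach, I would take both labels with me, so the ratio would largely compensate. Early apoptosis is therefore very unlikely to account for this drop.

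Could nicotine simply make me take up more thymidine or replicate faster, regardless of damage? It would need to raise incorporation by 80%, yet my nicotine-only neighbours read 2.0, exactly like untreated cells. That argues against a general stimulation and lets me use the same baseline for both comparisons.

I am thus measured as a living cell with an active damage response. Radiation alone lowers the ratio from 2.0 to 1.0, which is 50% inhibition, while with nicotine it falls to 1.8, which is 10% inhibition. I would report 80% relief of radiation-induced inhibition of DNA synthesis, calculated as (1.8 − 1.0)/(2.0 − 1.0) × 100, with synthesis restored to 90% of control.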